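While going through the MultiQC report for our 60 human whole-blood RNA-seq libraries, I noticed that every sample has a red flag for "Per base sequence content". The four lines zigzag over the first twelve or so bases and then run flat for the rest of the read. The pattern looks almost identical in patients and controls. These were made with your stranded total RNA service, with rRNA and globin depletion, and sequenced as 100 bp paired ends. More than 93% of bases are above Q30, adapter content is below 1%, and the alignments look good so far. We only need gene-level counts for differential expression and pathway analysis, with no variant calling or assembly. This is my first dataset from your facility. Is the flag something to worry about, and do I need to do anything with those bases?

The flag is nothing to worry about, and you can leave those bases as they are.

The zigzag comes from the random priming used to make cDNA. The primers favor some sequences over others, so the first dozen or so positions have an uneven base composition. FastQC expects the even composition of a random genomic library, which is why nearly all RNA-seq libraries made this way fail that check. The same pattern in patients and controls, followed by flat lines, is just what you should see.

Trimming those bases would remove the flag but would not change which fragments were captured, and you would lose useful sequence. The bias is shared across samples, so it largely cancels when you compare each gene between groups. With adapter content below 1%, an aligner that soft-clips, such as STAR, will also handle the little adapter there is.

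You can go ahead with counting. Make sure that you count read pairs as fragments and use the right strand setting. Most stranded total RNA libraries are reverse stranded (-s 2 in featureCounts), which you can confirm on one sample with RSeQC's infer_experiment.py. Expect a lower share of reads assigned to exons than with poly(A) libraries, because total RNA from blood includes plenty of unspliced transcripts.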